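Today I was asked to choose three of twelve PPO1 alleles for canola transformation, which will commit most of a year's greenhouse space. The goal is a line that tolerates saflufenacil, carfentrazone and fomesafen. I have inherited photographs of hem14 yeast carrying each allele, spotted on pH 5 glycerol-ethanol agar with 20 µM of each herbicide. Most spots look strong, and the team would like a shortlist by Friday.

My shortlist depends on whether these plates would have stopped the unmodified allele. If it grows too, picking the biggest spots may just select vigorous transformants.

I doubt they would have. Yeast can need 200–600 times the enzyme IC50, and a shared pH is a poor bargain. From 1/(1 + 10^(pH − 4.4)), saflufenacil is only 20% uncharged at pH 5, roughly a fifth of its value at pH 3. I can't simply acidify everything, because carfentrazone gets weaker there.

So I'll first run wild type through doubling doses at pH 3 and pH 6. My opening guesses are 500 µM saflufenacil on the acidic agar and 100 µM carfentrazone on the other, though our promoter and inoculum could change both. Wherever wild type nearly disappears, I'll rescore all twelve alleles, with four biological replicates normalized to plates of equal pH and DMSO.

If fomesafen never suppresses wild type, which is quite possible, that column gets replaced by enzyme measurements. Friday will have to slip, and field tolerance will still need testing in plants.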